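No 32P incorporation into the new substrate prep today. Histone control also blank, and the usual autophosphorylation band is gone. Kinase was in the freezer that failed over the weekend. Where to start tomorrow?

My best bet is that the kinase died in the thaw, since histone labelling and autophosphorylation disappeared together. I'll start with an aliquot from another freezer and leave the new substrate prep alone.

1. First I'll check today's gel and exposure. Stained bands will confirm loading, and a spot of diluted label on the screen will test both isotope and imaging. I'll also check the reference date, given the 14-day half-life.
2. Next I'll compare suspect kinase, good kinase and no enzyme on histone, using fresh buffer with 10 mM MgCl2, 1 mM DTT, 100 µM unthawed cold ATP and about 5 µCi of label per reaction, for 20 minutes at 30 °C. One extra tube gets good kinase plus the new substrate.
3. If only the good kinase works, I'll replace the thawed stock. If both work, today's mix was at fault. If neither works, I'll try fresh label and check for a missing activator.

If there's no protected aliquot, I'll borrow any active histone kinase to test the reagents and order or start a new prep straight away. Even if the old stock retains some activity, I won't trust it for quantitative work.

I also need to list what else thawed, especially ATP and DTT, and split the replacement kinase between two freezers.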